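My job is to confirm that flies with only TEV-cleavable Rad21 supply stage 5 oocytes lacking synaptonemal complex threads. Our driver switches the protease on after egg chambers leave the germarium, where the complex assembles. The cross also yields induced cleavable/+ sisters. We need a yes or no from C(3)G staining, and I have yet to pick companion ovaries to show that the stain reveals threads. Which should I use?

The sisters are handy, though they too receive the active treatment, and an affected reference can conceal a change. In RNA interference screens, a control RNA can itself dim the reporter, possibly through a stray gene match, so equally dim hits pass as normal.

Likewise, cutting one allele's Rad21 can bring disassembly forward despite the wild-type copy. Labs disagree on this, so it needs checking whenever a shift is measured against such sisters.

But I'm subtracting nothing. Their older chambers may well lose threads early, yet their germaria precede protease expression and will still show whether the stain works. I'll stain the sisters alongside and score my stage 5 oocytes directly.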